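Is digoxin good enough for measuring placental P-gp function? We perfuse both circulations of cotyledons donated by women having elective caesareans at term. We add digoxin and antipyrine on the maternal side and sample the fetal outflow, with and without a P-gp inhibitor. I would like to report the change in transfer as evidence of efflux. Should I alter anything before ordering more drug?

Your choice is reasonable. The placenta in which digoxin misleads is the mouse's, where two syncytial layers are coupled by gap junctions that appear to carry it around the membrane bearing P-gp. Your tissue comes from women. It has one syncytial layer, with P-gp facing maternal blood, so that shortcut is absent and gives you no reason to switch probes.

Carry on with the standard analysis. Exclude leaky preparations using a preset limit for fetal volume loss. Once outflow concentrations stabilise, calculate each compound's clearance as fetal outflow concentration times fetal flow, divided by maternal inflow concentration. Divide digoxin clearance by antipyrine clearance to allow for differences in perfusion. Then compare this index with and without inhibitor, ideally within each cotyledon, keeping albumin constant and including vehicle runs to reveal drift.

An increase supports P-gp efflux, provided your inhibitor is reasonably selective at that concentration. Human placenta has relatively little P-gp at term, so plan for a modest effect and base replication on your own variability rather than on mouse effect sizes.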